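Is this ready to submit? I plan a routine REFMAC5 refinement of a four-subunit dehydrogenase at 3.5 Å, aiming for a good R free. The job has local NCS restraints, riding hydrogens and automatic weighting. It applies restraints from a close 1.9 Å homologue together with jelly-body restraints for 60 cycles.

Nearly. You have stacked several aids on the understanding that none adds anything to be fitted. Each nevertheless changes what is being minimised, so piling them up doesn't guarantee a better model.

The hydrogens are the least obvious example. For single-chain structures at worse than 3 Å, they typically cost about half a percentage point of R free in REFMAC5, and no one knows why. I suspect your tetramer would also finish a little high, though that isn't established.

Make MAKE HYDROGEN NO your default, and keep the weighting as it is. Split the job into 40 cycles with the homologue restraints, followed by 20 with jelly-body restraints at sigma 0.01 in their place, retaining NCS throughout. Submit one duplicate with hydrogens and the same free set. If the penalty carries over to your complex, that duplicate should have the higher R free.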